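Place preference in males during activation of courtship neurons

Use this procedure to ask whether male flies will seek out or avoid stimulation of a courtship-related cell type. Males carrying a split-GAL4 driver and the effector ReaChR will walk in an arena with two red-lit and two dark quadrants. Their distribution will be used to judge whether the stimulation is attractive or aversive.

1. Cross empty split-GAL4 to the ReaChR stock used for your drivers. One empty split-GAL4 genotype is known to be attracted to 617 nm light, in retinal-fed Chrimson females walking under controlled airflow. That may not carry over to ReaChR males, so measure their baseline.
2. Do not substitute empty conventional GAL4. It lacks the attraction under those conditions, and could make an ineffective driver look attractive.
3. Interleave control and experimental males in the same arena, matching age, rearing, retinal and illumination, because the baseline may vary between rigs and runs.
4. Light one diagonal pair of quadrants and then the other. This cancels positional bias, although any attraction to light remains.
5. Score each group as (lit − dark) / total, averaged over both arrangements. Count groups as replicates, since flies tested together are not independent.
6. Subtract the control mean from each driver's mean. With a control at zero this changes little, but with a positive control, a driver scoring zero may be causing avoidance. Report the difference from the control as the result.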